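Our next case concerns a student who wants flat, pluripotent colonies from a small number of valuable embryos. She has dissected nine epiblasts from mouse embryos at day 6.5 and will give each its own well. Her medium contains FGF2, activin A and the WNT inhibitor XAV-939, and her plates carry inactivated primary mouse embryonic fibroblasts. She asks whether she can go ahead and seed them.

She can. You may recall that primary fibroblasts are a poor support for chicken blastoderm in FGF2 with WNT inhibitors. Those cells mostly differentiate on them, so there we would choose the STO line instead. But her epiblasts come from mice, and primary fibroblasts are a well-established support for mouse epiblast stem cells. Sharing some medium ingredients gives her no reason to change feeders. She should seed the plates she has prepared, keep her usual FGF2 dose, feed daily, and check morphology and pluripotency markers as normal.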